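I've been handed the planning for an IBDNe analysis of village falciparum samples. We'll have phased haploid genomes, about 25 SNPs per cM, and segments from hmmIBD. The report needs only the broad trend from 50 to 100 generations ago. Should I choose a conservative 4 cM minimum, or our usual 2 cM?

Village samples may include siblings, and a few very close pairs can disturb a fit at an unrelated date. Segments under 1.5 generations old can feed a spurious dip near generation 20. Findings vary among labs, so I'd check that by simulation if I were dating an event there. This report dates none, and either cutoff would retain those long segments anyway.

The case for 4 cM therefore depends on short calls being unreliable, as they are with some callers at this density. But hmmIBD on phased haploid genomes is the combination for which 2 cM works. Discarding the short segments would only widen the intervals or depress the older estimates I need. I'll use 2 cM and report the trend as usual.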